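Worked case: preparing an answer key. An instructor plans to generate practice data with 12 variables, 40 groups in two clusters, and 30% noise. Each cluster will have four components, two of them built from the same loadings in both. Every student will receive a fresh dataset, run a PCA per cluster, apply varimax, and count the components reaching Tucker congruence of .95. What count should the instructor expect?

Observe that the equality lies in the source of the data, while the test is applied to two estimates made without reference to each other. An estimate always retains some of its sample's noise. Moreover, a rule that tidies each solution's axes has no reason to keep shared directions apart from unshared ones.

Here varimax can blend the two common components with different specific components in each cluster, and the noise adds further disagreement. Many students will count one or none. A key reading "two" would penalize correct arithmetic, and the class might conclude that the clusters have nothing in common.

The instructor should expect an undercount. Under these conditions, exactly shared structure nearly always misses .95 after varimax, and misses about half the time even after maximal congruence rotation. A student's .89 hardly argues against sharing.

The exercise should instead have students standardize within groups and fit both clusters in one simultaneous component model, with 4−s components given identical loadings and s left specific. They record explained variance, R(s), for s from 0 to 4, inspect the curve, and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. The key can then say that most datasets, though not all, will give s = 2, because making two components common costs little fit and making a third common costs much more.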